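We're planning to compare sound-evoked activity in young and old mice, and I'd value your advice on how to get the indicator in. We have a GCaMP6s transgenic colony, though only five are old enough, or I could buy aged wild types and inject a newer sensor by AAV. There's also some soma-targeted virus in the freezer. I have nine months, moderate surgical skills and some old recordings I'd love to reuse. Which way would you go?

I'd buy aged and young wild types of the same strain and source, and inject both with one batch of AAV. Five old transgenics leave no room for losses, and nine months is too short to age more from young.

1. Settle the strain first. C57BL/6 mice lose high-frequency hearing early, which can masquerade as cortical ageing. CBA/CaJ hear well much longer, but are harder to obtain old. Either way, measure auditory brainstem thresholds and compare responses at matched levels above threshold.
2. Order now, aiming for about 12 mice at 18 to 22 months and 10 at 3 to 4 months, to finish with roughly eight per group. Refine that using the variance in your old recordings.
3. Use AAV1 with synapsin-driven jGCaMP8s, or 8m if timing matters more. Start at around 2 to 5 × 10¹² vg/ml, with 50 to 100 nl at each of three sites, about 250 µm deep, and fit the window in the same surgery.
4. Pilot two mice of each age, since the lateral approach is awkward and old dura sticks to the skull. Old mice also need careful anaesthesia, warmth and fluids.
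5. Image three to five weeks after injection, interleaving the ages. Compare brightness and nuclear filling, because expression can differ with age.

Allow two months for the pilot, four for collection and three for analysis and delays.

The soma-targeted virus is worth including in the pilot if you know its titre and storage history and it doesn't need Cre. It reduces neuropil contamination, so use it for both groups if it's bright enough.

The transgenics become the better choice if aged mice are unavailable or the injections prove unreliable, though five will reveal only large effects. Otherwise, image them alongside young colony mates as an independent check. That is also where your old recordings could contribute, provided the line, rig and stimuli match. Don't pool them with the AAV data, as sensor differences could look like an age effect.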